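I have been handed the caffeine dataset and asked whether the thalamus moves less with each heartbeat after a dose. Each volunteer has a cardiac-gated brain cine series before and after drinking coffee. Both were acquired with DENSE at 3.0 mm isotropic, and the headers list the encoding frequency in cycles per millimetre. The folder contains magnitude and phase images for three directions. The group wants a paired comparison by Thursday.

Those large voxels give me pause. When phase-based optical flow deduces motion from changing brightness, going beyond roughly 1.8 mm can exaggerate displacement, possibly because tissue and fluid share voxels. But these scans are DENSE, which writes displacement directly into the signal phase. Nothing here converts brightness into movement, so that concern gives me no reason to reject or rescale them.

I will proceed normally: unwrap the phase, remove background offsets, and calculate u = phase/(2πk) for each direction, where k is the encoding frequency. Then I will compare peak thalamic displacement within each volunteer.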